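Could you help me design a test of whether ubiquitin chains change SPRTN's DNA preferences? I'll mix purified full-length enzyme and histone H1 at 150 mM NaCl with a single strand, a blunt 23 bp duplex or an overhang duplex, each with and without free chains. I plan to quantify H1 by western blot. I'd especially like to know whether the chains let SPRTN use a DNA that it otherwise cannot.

Your claim depends on getting the baseline right. Even without chains, a blunt 23 bp duplex activates SPRTN to remove about 2 kDa from H1's labelled C-terminus. Nobody has established that blots overlook this, but yours might if the shortened protein runs with intact H1. Any larger cuts with chains could then look like a newly acquired DNA preference.

Attach Cy5 to a cysteine introduced at H1's C-terminus, remove free dye, and purify your duplexes. Incubate 2 µM SPRTN, 1 µM H1 and 2.7 µM DNA at 30°C, sampling over two hours. Run no-DNA and inactive-enzyme controls both with and without chains. Start with Tris-Tricine gels, keep the front on, and scan complete lanes before staining.

Normalise full-length fluorescence to time zero and fit F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k. Compare how the chains change k for each DNA. If the duplex alone yields the small peptide above controls, count it as an activator already, and describe any effect of chains as a change in rate, extent or products.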